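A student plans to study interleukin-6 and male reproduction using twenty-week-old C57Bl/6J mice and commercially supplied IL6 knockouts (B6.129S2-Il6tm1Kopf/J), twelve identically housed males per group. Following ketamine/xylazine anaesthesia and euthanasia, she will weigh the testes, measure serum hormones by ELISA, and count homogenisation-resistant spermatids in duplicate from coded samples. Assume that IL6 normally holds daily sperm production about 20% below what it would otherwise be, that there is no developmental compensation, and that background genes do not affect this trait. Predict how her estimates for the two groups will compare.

A spermatid counted in this assay has spent about a month developing from a spermatogonium, so its presence reflects prolonged exposure to IL6 or its absence. The comparison would weaken if the knockouts still made active cytokine. However, this established allele disrupts an early coding exon and behaves as a functional null. Erasing the difference would require substantial residual activity, which a leftover transcript or antibody-reactive fragment would not imply. Routine genotyping is sufficient.

The spermatid's final minutes bring anaesthesia, loss of circulation and homogenisation. Ketamine/xylazine can shift serum hormones over that interval, which matters when interpreting the ELISAs, but it cannot appreciably change the number of nuclei already formed. Their condensed, disulphide-linked chromatin survives the handling in both genotypes. Converting counts to daily production assumes that spermatids spend the same time in this resistant state, and nothing given suggests otherwise.

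Her estimates should therefore be higher in the knockouts by about 25%, since wild-type production is 80% of the unrestrained rate and 1 divided by 0.8 is 1.25. Equivalently, the wild types should be about 20% below the knockouts per testis. The difference per gram would be smaller if the knockout testes were also heavier.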